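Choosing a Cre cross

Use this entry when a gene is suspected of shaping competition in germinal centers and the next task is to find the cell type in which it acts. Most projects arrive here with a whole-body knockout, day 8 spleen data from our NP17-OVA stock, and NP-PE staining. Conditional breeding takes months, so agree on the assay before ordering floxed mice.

1. Replace the stock with conjugates carrying about 3 and 9 NP per OVA. This matters most, because at 17 or more, NP binders overwhelm their competitors and every cross may appear normal.

2. Test each batch in wild-type animals. Labeled densities are nominal, and you need opposite winners with both populations clearly detectable.

3. Give whole-body knockouts and controls 100 µg of either conjugate intraperitoneally in alum. This establishes whether there is a phenotype to map.

4. Measure NP and OVA tetramer binding among live B220+ Fas+ GL7+ cells on day 8. NP staining alone leaves the competitor unseen.

5. Compare per-mouse ratios of the normally dominant to the subdominant specificity. An increase under both conjugates supports stronger dominance, whereas a consistent drift toward one target suggests an antigen-specific effect.

6. Repeat with B cell-specific deletion to test whether the effect is intrinsic, allowing for a partial phenotype. Do not substitute mixed chimeras, which measure competition between genotypes and can miss this effect, particularly with dense antigen.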